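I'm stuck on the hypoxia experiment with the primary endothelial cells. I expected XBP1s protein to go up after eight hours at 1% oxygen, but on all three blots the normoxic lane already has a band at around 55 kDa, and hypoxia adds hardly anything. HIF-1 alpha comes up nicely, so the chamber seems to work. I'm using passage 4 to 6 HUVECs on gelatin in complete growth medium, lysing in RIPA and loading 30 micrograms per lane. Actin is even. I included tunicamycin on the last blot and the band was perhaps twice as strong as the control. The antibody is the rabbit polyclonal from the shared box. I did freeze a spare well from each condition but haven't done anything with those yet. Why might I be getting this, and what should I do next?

My best bet is that much of the 55 kDa band isn't XBP1s. That is the right size, but XBP1 polyclonals often detect other proteins there. Unstressed HUVECs should have very little, so a mere doubling with tunicamycin suggests a weak signal on top of a cross-reacting band.

Your spare wells are the quickest test. Add RNA lysis buffer while they are still frozen, then run RT-PCR across the 26-nucleotide XBP1 intron and resolve it on 3% agarose. Include cells given 2 µg/ml tunicamycin for four to six hours. If normoxic RNA is mostly unspliced and tunicamycin shifts it strongly, distrust the band. Switch to a knockout-validated XBP1s monoclonal, and use nuclear extracts if the signal is weak. XBP1 siRNA, with and without tunicamycin, would settle the band's identity.

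It is also quite possible that your hypoxia causes little splicing. HIF-1 alpha stabilises readily at 1% oxygen, whereas a strong ER stress response often needs more severe or prolonged hypoxia. If the hypoxic RNA is unspliced too, try 4, 8, 24 and 48 hours with matched normoxic controls, adding 0.1 to 0.2% oxygen if your chamber allows. Pre-equilibrate the medium and lyse immediately on ice, because XBP1s is short-lived.

Less likely, your controls really are activated, which would show as substantial splicing in normoxia. Recent plating, spent medium or the VEGF in a fresh feed could contribute. Seed two days ahead, feed all wells the evening before, and use them at about 80% confluence. If tunicamycin itself gives little splicing, replace the stock or try 300 nM thapsigargin for four hours.

Should the protein remain difficult, use XBP1s qPCR with its target DNAJB9 as your readout. Add CHOP and a phospho-eIF2 alpha blot, since hypoxia can engage PERK with little IRE1 activation.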